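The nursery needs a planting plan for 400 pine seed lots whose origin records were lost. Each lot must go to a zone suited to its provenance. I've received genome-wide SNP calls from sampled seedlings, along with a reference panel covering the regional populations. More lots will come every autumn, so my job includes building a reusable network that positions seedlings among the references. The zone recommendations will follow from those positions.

The standard move would be to train a contrastive encoder on two masked views of each tree, but that transfers poorly to new individuals. Provenance errors could be about fourfold higher than necessary, sending seedlings to the wrong climate. Stronger masking is no remedy. One untested explanation is that gaps announce themselves while everything else remains a perfect identifier.

I want no single call to be trustworthy during training. For each view I'll sample two independent rates, both uniform on 0 to 0.99. The first governs flipping, the essential part: a chosen homozygote turns heterozygous, and a chosen heterozygote turns into either homozygote with probability one half. The second governs supplementary masking, applied last. Missing gets its own input channel, and other trees serve as negatives.

Once the encoder is trained, I'll label seedlings from their three closest reference trees and look up the matching zones.

Pine populations often differ only subtly, and there is little evidence on how large the gain is then. I'll hold back trees of known origin and compare masking, flipping and both across repeated runs, treating gaps of about one percentage point as unresolved. The planting plan waits for that check.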